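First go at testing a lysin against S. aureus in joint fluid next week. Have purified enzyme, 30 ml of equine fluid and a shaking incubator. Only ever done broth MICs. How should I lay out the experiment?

Run a small time-kill experiment with colony counts, because S. aureus clumps in joint fluid and makes visual MICs unreliable. Start with one strain and measure its lysin MIC in broth beforehand.

1. Compare fluid with broth, each receiving enzyme buffer alone or lysin at 1, 4 and 16 times the MIC. Keep additions below 10% of the volume and include uninoculated fluid.
2. Inoculate log-phase cells at 10⁶ CFU/ml into 0.3 ml volumes in 2 ml low-binding tubes. Shake at 37 °C and about 120 rpm, then dose at a consistent stage, either microscopic aggregates or visible clumps. Try two hours, but timing varies between setups, so first check pilot tubes hourly by eye and microscope.
3. Harvest untreated tubes at dosing, then all conditions at 1, 4 and 24 hours. Use separate duplicate tubes for each time, since clumps defeat subsampling.
4. Add proteinase K, starting at 200 µg/ml for 20 minutes at 37 °C, to disperse clumps and destroy lysin, which otherwise keeps killing after sampling.
5. Plate 100 µl of neat sample and tenfold dilutions. A three-log fall from the count at dosing is conventionally bactericidal.

Three independent runs need about 25 ml. Use the remainder first to set the timing and check that the strain survives in the fluid, and that proteinase K stops the lysin without lowering counts.

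If it works only in broth, add lysin at inoculation. Restored killing suggests protection by aggregates, while continued failure suggests inhibition by the fluid. If it works in fluid, follow up with the other aggregate size before generalising, since both occur in infected joints and may respond differently.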